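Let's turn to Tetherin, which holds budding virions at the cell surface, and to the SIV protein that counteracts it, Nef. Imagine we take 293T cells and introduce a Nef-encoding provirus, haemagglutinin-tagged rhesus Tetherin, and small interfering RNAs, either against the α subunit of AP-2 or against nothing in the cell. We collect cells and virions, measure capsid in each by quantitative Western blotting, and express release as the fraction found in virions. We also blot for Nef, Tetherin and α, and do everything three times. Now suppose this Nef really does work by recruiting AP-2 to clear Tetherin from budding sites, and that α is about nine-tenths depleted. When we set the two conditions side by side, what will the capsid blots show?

We expect less capsid in the virions from AP-2-depleted cells. With the control RNA, Nef clears Tetherin from budding sites and particles escape. Without enough AP-2, Tetherin stays in place and holds them on the cell, even though Nef is present.

Could the remaining tenth of α be enough to hide this? It would have to sustain nearly normal clearance, yet Nef needs assembled AP-2 complexes, which cannot form properly without α. We are also asking that remnant to handle transfected Tetherin alongside the cell's ordinary endocytic cargo. It may preserve some Nef activity and soften the effect, but it is unlikely to erase it. Small differences in transfection or virus production should not mislead us either, because we express release as a fraction of total capsid.

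Our first expectation therefore holds. Beside the control, the depleted sample will show a clearly weaker virion capsid band and a similar or somewhat stronger cellular band, so the fraction released falls, towards what we would see without Nef.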